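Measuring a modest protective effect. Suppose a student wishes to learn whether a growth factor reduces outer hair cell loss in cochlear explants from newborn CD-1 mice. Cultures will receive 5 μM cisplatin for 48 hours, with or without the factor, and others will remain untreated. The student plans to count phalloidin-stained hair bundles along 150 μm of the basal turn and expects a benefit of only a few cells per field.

A visible bundle does not guarantee an intact cell. In these explants, this cisplatin exposure leaves slightly fewer than a tenth of outer hair cells with bundles but no detectable bodies, enough to distort a modest benefit. After fixing and permeabilizing, label bundles with phalloidin and bodies with anti-myosin VIIa and a fluorescent secondary antibody. Examine equal lengths at matched positions, focusing below each bundle. The resulting count excludes the remnants, though its advantage as a measure of true survival is unproven. In every group, count only cells showing both structures.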